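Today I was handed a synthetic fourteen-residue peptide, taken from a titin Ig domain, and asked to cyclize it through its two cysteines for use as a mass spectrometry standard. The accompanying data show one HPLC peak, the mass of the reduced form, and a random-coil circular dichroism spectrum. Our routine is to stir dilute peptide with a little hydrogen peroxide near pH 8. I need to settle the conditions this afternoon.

An oxidized peak appears when peroxide reaches a thiol and the second cysteine then closes the bond. A folded Ig core can hinder that first encounter for days, which is when adding CuCl₂ is worthwhile. My peptide is a short random coil, so it has no core to hide its cysteines in, whatever its parent domain does. I will use our routine without copper, keep the solution dilute to limit dimers, and follow the reaction by HPLC. Then I will collect the product and confirm that it is 2 Da lighter.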